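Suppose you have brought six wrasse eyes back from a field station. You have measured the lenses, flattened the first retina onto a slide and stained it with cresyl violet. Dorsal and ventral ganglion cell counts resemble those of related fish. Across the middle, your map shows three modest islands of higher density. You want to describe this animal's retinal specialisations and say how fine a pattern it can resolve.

Before you name those islands, go back to the microscope. Thick vitreous can cling hardest to the centre and horizontal meridian, where it weakens the stain just where cells are most crowded. A continuous streak can then look like islands, with a peak two to three times too low. Your sensible peripheral counts cannot vouch for the middle.

So compare the cells between the islands with those at the edge. Are they well stained and widely spaced? Then density really is low. Are they faint? Then you have missing data, which no finer grid will recover. If faint areas overlap the likely streak or peak, take another retina. This is why we collect spares.

Clear its vitreous thoroughly without scraping the cell layer, recheck the centre and meridian, and record any remnants. Mount it ganglion side up, dry it overnight in formalin vapour, stain it, and inspect it again.

Once staining is even, count about 200 sites, aiming for a coefficient of error below 0.1, and resample the peak at half the grid size. If you cannot distinguish displaced amacrine cells, include them and say so. In reef fish, a uniform subtraction tends to understate the peak.

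Now multiply the lens radius in millimetres by 2.55 to get focal length f. One millimetre of retina subtends a = arctan(1/f), in degrees. With peak density D in cells/mm², acuity is √D/(2a) cycles/degree.

Compare your map with the cones and with related species, allowing for body size. Shallow reef fish typically fall between 4 and 27 cycles/degree, and behaviour that beats your estimate suggests undercounting.

The weak staining has been seen directly, but how much error it causes is inferred from little evidence. Let your remaining eyes settle the matter. If the islands recur in clean, evenly stained retinas, report them.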